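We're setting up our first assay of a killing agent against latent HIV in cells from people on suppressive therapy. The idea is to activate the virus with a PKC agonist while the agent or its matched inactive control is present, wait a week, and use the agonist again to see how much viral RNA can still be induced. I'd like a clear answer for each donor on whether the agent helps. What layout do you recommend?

Use four arms, adding vehicle and agonist alone to your two. With indolactam, pretreatment by itself cuts the later RNA response in about half of donors. My own suspicion is that it leaves responsive cells fewer or less sensitive, and I wouldn't assume other agonists are exempt. Your matched pair would miss that shift, and could look alike merely for lack of signal.

Run all four in replicate, under antiretrovirals, every time you test a donor. After the week, purify CD4 cells, stimulate every arm with the same agonist at the pretreatment dose, and collect supernatant for RNA three days later. Compare agonist alone with vehicle, and present everyone's active-versus-control result according to whether that baseline dropped.

Above all, ask whether the reduction you expect would be visible given the level and scatter of the inactive-control wells. If it wouldn't, call a null inconclusive and try increasing cell input or replication. If it would, then whatever the baseline did, leave killing to a direct assay and accept the difference as the agent's added effect on inducible RNA under this regimen.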